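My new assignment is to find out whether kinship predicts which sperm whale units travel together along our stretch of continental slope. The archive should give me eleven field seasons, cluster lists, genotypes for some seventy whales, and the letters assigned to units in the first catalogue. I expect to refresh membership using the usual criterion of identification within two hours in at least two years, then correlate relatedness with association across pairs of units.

I mustn't overwrite those letters. The criterion ignores time apart, so two units could receive one letter years before becoming nearly inseparable. It could also conceal a subdivision. Both patterns are known from one Eastern Caribbean population, and I need to check for them here.

For each good season, I'll build within-unit networks from half-weight indices: twice the days a pair shares a cluster, divided by the sum of their identification days. Eigenvector modularity above about 0.3 suggests subsets. With membership taken from the old letters or another season, I'll compare yearly same-day identification rates between and within subsets, leaving out mother–calf pairs. A gap won't tell me whether they separate or just spread beyond our cameras.

If old units steadily converge, keeping both letters with a merger date is workable. Persistent gaps get subset labels as a first attempt, and gap-free units stay.

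My correlation is vulnerable because one closely related, merging pair can supply most of a weak trend. I'll run it pooled, split, and without that pair, and report all three.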